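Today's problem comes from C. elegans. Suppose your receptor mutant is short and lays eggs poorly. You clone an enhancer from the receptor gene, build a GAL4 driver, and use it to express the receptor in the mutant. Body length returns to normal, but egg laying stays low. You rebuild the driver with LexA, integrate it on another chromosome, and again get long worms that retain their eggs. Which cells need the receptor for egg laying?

Most of you will say cells that the enhancer misses. But the enhancer fragment may itself disturb egg laying, even in a normal worm, while leaving length alone. That could conceal a complete rescue. When you changed the activator and the chromosome, you took the fragment along.

So first, and most important, put each driver into worms with a working receptor gene, without any effector, at the copy number used for rescue. Compare them with background-matched worms lacking the driver. Score each phenotype, because normal length says little about egg laying.

Second, compare the constructs. If both reduce laying alone, suspect their shared fragment. Another enhancer in the same vector and site helps exclude the vector.

Third, judge rescued mutants against driver-only worms as well as wild type. If the driver alone lays poorly, weak rescue cannot locate the gene's action.

Fourth, find a driver from an unrelated locus, preferably sparse, that overlaps your candidate cells. Verify the overlap with an endogenous reporter, and confirm that this driver is harmless alone.

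Fifth comes the deciding experiment. Repeat rescue and knockdown with the same effectors, leaving the suspect fragment out entirely. Full rescue, plus knockdown that reproduces the defect, supports action in the new driver's cells. Check which of those express the receptor before crediting the cells both drivers share.

Sixth, audit your intersections and subtractions. Any design containing an interfering fragment inherits the problem, so keep it for anatomy and body length.

What if the drivers alone are normal? Then cell coverage, timing, dose, isoform, and background become better explanations.

The evidence for this effect is narrow and comes from flies, so your own controls must tell you whether it occurs here. The fragment might soak up scarce transcription factors, but that is untested. Don't assume it merely lowers native expression, since the defect can persist with receptor supplied from a transgene.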